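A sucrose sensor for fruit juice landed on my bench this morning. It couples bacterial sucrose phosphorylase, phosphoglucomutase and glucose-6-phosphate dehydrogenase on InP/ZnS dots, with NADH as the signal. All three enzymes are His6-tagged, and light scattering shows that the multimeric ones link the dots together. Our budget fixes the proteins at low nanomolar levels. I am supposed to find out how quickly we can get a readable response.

A single enzyme cocktail may sacrifice speed, because rapid, tight attachment probably locks in whichever neighbors arrive together. I'll add phosphorylase to the dots, then mutase, then dehydrogenase, allowing 10 minutes after each. Reversing that should be slowest. I'll also try supplying the dots in thirds, one before each protein, with every addition 10 minutes apart, for a possible further gain. Since this doesn't work for everyone, I'll check both against cocktail and particle-free controls, three replicates apiece, holding protein levels and the last incubation constant.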